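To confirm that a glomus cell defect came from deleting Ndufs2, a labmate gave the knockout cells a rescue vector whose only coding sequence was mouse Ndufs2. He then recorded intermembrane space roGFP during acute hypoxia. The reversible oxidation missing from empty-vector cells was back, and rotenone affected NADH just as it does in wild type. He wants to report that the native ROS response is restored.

A hasty objection that this signal must have a new source would be mistaken. That concern arises when a different enzyme carries the electrons. Matrix-facing yeast NDI1, for example, turns the hypoxic fall in matrix ROS into a rise while the intermembrane space looks normal.

His vector supplies only the missing mouse subunit, so the cells rebuild their own complex I, consistent with the rotenone response. The usual probe is appropriate. He should compare the hypoxic change in background-subtracted F400/F484 across rescued, empty-vector and wild-type cells, and report the rescue as planned.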